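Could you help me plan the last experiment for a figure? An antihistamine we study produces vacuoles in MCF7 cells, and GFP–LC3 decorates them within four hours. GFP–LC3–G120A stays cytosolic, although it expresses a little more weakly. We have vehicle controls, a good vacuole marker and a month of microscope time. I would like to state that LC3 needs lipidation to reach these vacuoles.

Most people would first match expression and add replicates. Neither removes your cells' own lipidated LC3, which may outcompete G120A. The mutant can stay diffuse in parental cells yet be recruited in ATG5 knockouts, so spend your month on that comparison.

1. Confirm that the knockout makes no LC3-II, even with chloroquine.
2. Introduce the reporters separately into both lines. Apply vehicle, antihistamine or two hours of starvation, which should work only on parental cells carrying normal LC3.
3. Subtract each combination's own vehicle count, because knockouts accumulate p62 aggregates.
4. Check localization with your marker. Then blot saponin-extracted cells for drug-dependent retention of endogenous LC3-I in both lines, normalizing to a membrane protein.

Should both reporters reach vacuoles in knockouts, your statement is wrong. Should only normal LC3 do so, investigate remaining lipidation. If knockouts form vacuoles but recruit neither, your statement is supported.

That last outcome is quite possible, since masking rests on sparse evidence and its frequency with drugs is unknown.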